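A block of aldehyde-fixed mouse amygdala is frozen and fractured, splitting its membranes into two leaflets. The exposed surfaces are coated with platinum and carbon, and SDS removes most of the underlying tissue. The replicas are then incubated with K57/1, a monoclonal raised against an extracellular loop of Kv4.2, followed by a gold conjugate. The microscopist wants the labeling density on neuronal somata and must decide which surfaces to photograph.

Most people would choose the exoplasmic face, where extracellular epitopes normally label. But gold records where an antibody binds after processing, while the immunogen only predicts that position. The two can disagree: in fixed rodent amygdala, K57/1 specifically labels the protoplasmic face, for unknown reasons. Photographing only exoplasmic faces could therefore miss essentially everything.

It follows that each antibody and preparation needs its side established by observation. Expect protoplasmic labeling here, but because the evidence is narrow, inspect both faces. Measure density where labeling matches a C-terminal antibody and vanishes in knockout tissue.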